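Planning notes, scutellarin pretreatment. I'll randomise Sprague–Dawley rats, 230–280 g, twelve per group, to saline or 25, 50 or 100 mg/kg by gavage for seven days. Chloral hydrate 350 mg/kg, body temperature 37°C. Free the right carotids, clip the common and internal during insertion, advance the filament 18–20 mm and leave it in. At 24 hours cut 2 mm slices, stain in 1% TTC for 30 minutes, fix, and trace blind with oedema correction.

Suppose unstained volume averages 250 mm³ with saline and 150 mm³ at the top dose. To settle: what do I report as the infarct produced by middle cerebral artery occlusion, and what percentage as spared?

TTC turns red where working dehydrogenases reduce it, so I'm tracing tissue with little remaining metabolic activity. After 24 hours of permanent occlusion, that is a good measure of infarction. What would be pale if I had never blocked the artery?

With no sham group, I have to consider whether anaesthesia, neck dissection and carotid clipping could kill brain tissue themselves. Healthy young Sprague–Dawley rats have good collateral flow through the circle of Willis, and even permanent ligation of one common carotid ordinarily produces no infarct without added hypoxia or severe hypotension. Brief clipping at 37°C under this chloral hydrate dose is milder still. Surgery would have to contribute 50 mm³ in both groups to move my answer from 40% to 50%. That would be a conspicuous stroke, whereas I'd expect essentially zero. Even 5 mm³ would only move it to 41%.

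Normal white matter also stains weakly, but the corpus callosum and other tracts are symmetrical and recognisable against the opposite hemisphere. They won't resemble a confluent lesion across the right cortex and striatum. A sham brain should therefore show red grey matter throughout, leaving nothing worth subtracting.

I'll report an oedema-corrected infarct of 250 mm³ from permanent middle cerebral artery occlusion in saline-treated rats, and 150 mm³ after pretreatment with 100 mg/kg scutellarin. That is 100 mm³, or 40%, spared at 24 hours.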